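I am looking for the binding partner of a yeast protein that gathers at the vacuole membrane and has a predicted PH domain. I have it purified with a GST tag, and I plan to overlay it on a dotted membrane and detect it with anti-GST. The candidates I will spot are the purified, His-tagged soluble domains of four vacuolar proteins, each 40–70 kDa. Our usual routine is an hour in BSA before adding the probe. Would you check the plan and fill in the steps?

Whether a blocker can hide a spotted target plausibly depends on the target's size. Lipid head groups project less than about 1.5 nm, which may explain why blocking first can weaken or erase binding to lipid spots. For those, the dried membrane goes directly into fresh blocker already containing the probe. Your spots are protein domains, roughly as large as BSA itself, and contain no lipid head groups to cover. Keep your usual order.

1. Spot 1 µL of each candidate onto nitrocellulose in a short dilution series, using matching molar amounts. Add a buffer spot, an unrelated His-tagged protein and, if available, a known partner. Include a little GST to check detection. Let the spots dry.
2. Block for one hour at room temperature in fresh 3% BSA in PBS with 0.1% Tween 20 (PBST).
3. Add your GST fusion in blocking buffer, starting at about 1–5 µg/mL. Rock for one to two hours at room temperature or overnight at 4°C. Probe a duplicate with GST alone at the same molar concentration.
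4. Wash four times in PBST, for 10 minutes each time.
5. Apply anti-GST for an hour in blocking buffer and repeat the washes. Do the same with HRP-conjugated secondary antibody.
6. Image both membranes together by chemiluminescence, without saturating the spots.

Stain a spare membrane with Ponceau S, or probe it with anti-His, to verify that all four candidates were retained. Count a candidate as a hit when its signal rises with the amount spotted and clearly exceeds both the unrelated protein and the matching spot on the GST-only membrane.

Immobilization can distort a protein or bury its binding surface, so a blank spot does not exclude an interaction. Confirm hits in solution with a pull-down or microscale thermophoresis.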